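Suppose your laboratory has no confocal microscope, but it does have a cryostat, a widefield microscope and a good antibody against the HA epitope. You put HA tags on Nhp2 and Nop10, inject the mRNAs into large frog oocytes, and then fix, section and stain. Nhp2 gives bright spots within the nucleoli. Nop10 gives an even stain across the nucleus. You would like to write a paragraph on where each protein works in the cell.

Before you write it, ask which molecules the antibody sees. It sees only those made since the injection, and the nucleoli were there long before that. You have measured admission of new protein, exactly as you would have with GFP.

A true resident can fail to gain a place. Think of a full theatre where hardly anyone leaves: following the latecomers tells you little about who is seated. That is probably the position of Nop10 and dyskerin, whose fluorescent fusions fail to collect detectably in oocyte nucleoli even though Nhp2 and Gar1 succeed. More mRNA would just lengthen the queue.

So, first, ask whether your protein belongs to a stable core that assembles early. If it does, try embryos too, because dividing cells keep adding seats. For dyskerin, go straight to embryos, where it does accumulate.

Second, use the full-length protein, confirm on a blot that it is intact, and include tagged fibrillarin as a positive control. Keep your present tag for now.

Third, give oocytes about 1 ng of mRNA and one to three days. Give one- or two-cell embryos 100–500 pg, working down to the least you can clearly detect, and fix about a day later, once gastrulation is over and nucleoli are present.

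Fourth, subtract background and divide the nucleolar signal by the nucleoplasmic signal. Around one or less means no enrichment. Fix the cells whole for this. Soaking isolated nuclei in oocyte Ringer's solution for 20 minutes improves the view, but it drains your denominator.

Only when the whole protein localizes should you mutate it, treating partner-binding sites and disordered regions separately. To see whether a failing mutant can still enter, attach a red tag and an anti-GFP nanobody and look for recruitment by GFP-fibrillarin.

Remember that the theatre is a hypothesis, resting on qualitative observations without measured exchange rates. Whether embryos work for Nop10 is something your own sections must tell you.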